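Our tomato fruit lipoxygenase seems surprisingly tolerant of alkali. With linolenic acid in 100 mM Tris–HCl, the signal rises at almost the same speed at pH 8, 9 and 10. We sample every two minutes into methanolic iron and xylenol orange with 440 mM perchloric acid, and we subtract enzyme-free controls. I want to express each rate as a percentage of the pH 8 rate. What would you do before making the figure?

I would first measure how much color a known hydroperoxide concentration gives at each pH. Taking percentages cancels the assay's sensitivity only if it is constant, and excess acid does not ensure that. Tris at pH 10 can yield roughly double the color of Tris at pH 8, so your plateau might conceal a loss of half the activity. Subtracting controls removes background but leaves this multiplier intact.

Dilute standards into each of your three reaction buffers, keeping the batch and strength the same and including a zero. Linolenic hydroperoxide is best, since the effect has been characterized only with cumene hydroperoxide and could differ for your product. Run the standards beside new time courses, using 30 µL per 150 µL of fresh reagent and reading at 570 nm after 15 minutes at room temperature.

Fit three slopes within the linear range. Divide each control-corrected absorbance change per minute by its own slope to obtain µM per minute. Confirm that a known sample reads correctly at each pH, and take your percentages last.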